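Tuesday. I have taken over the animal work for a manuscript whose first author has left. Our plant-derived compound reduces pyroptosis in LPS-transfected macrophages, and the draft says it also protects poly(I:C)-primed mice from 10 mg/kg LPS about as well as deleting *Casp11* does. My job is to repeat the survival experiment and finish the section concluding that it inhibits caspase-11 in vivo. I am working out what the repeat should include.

What else could produce that curve? Suppose the compound only blocked TLR4. Poly(I:C) would still induce caspase-11, but death at this dose can require both proteins, so the mice could live anyway. An exact repeat would leave both explanations standing.

So I need a challenge that losing TLR4 cannot rescue. I will titrate our LPS in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− animals, beginning near 25 mg/kg, which is only one colony's threshold. I want the smallest dose at which the *Tlr4*−/− group consistently needs euthanasia while the *Casp11*−/− group keeps some advantage. Without such a dose, the survival claim goes. Monitoring must extend past the second day so that I do not score slow deaths as rescues.

The new figure will look weaker, since even complete loss of caspase-11 may save just one mouse in four. I will budget provisionally for 25–30 per group and hold the dose there.

The deciding comparison is compound against vehicle in *Tlr4*−/− mice. Even success leaves gasdermin D as a possible target, so we also need a binding assay.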